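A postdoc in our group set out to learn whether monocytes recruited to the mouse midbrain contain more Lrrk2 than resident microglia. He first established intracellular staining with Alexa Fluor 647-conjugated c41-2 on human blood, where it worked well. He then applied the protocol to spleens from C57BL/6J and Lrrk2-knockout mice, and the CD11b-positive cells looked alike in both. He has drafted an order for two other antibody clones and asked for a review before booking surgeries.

The order should be for different mice. Mouse macrophages in culture contain approximately one-fifth as much LRRK2 as their human counterparts, so an antibody that binds both species well can still leave wild-type cells at background. New clones would face the same shortage of protein. I recommend this sequence.

1. Obtain JAX 012466, a BAC transgenic line that overexpresses normal mouse Lrrk2 under its native promoter. Its macrophages reach roughly human levels. Make these the experimental animals, run knockouts every time, and include a few nontransgenic littermates.

2. Return to spleen. Surface-stain, fix, permeabilize and titrate c41-2 for the widest gap between transgenic and knockout cells in the live CD45-positive, CD11b-positive gate. If only transgenics separate from knockouts, native protein is below the detection limit. If they also fail, fix the staining.

3. Recruit monocytes, since a healthy perfused brain has very few. Inject 10 µg of α-synuclein fibrils bilaterally into the midbrain, giving controls saline. At 72 hours, collect blood, perfuse, and digest the midbrain in 1 mg/mL collagenase IV with 20 µg/mL DNase I for 35 minutes at 37°C.

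4. Exclude Ly6G-positive neutrophils, and split CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. Retain Ly6C-negative infiltrates as well as positive ones, because they may be the brightest.

5. Subtract the knockout median from the transgenic median for every population in every tissue.

6. Look for signal in both infiltrating subsets, with little or none in microglia or T cells. Use each animal's blood to judge whether recruited cells carry more.

The evidence behind this design is slim, so confirm separation in spleen before any surgery. The write-up must say that Lrrk2 was overexpressed, which could affect cell behavior. His flat wild-type result does not establish absence, and if he needs native levels, he should immunoblot sorted cells.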